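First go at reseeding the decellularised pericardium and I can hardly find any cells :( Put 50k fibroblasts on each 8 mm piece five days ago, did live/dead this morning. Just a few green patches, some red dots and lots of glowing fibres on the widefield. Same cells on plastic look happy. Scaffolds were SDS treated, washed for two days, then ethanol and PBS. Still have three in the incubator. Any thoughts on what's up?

Residual SDS is my first suspect, as it clings to collagen and can survive two days of washing. The glowing fibres are normal collagen autofluorescence, though they may hide cells.

Fix one remaining piece, stain with DAPI and far-red phalloidin, and image both faces, ideally by confocal. Plenty of spread cells means the problem was imaging. Meanwhile, soak an unseeded scaffold in medium for 24 hours and put that medium on fibroblasts for a day or two.

1. If those cells suffer, SDS or ethanol is leaching out. Wash with 1% Triton X-100 for 30 to 60 minutes, then in plenty of agitated PBS for four or five days, changing twice daily. Rinse thoroughly after ethanol too.

2. If they stay happy, the seeded cells probably slid off, so look for growth on the original well bottoms. Soak scaffolds overnight in serum-containing medium, blot, and seed the rough side in 15 to 20 µL. Allow two hours in the incubator before topping up.

3. If they stay put but won't spread, the surface may be SDS damaged. Try a 10 µg/mL fibronectin coat, then gentler decellularisation if needed.

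Sparse first attempts are common. Next time, check a piece on day 1 to separate failed attachment from later death, and stain an unseeded one, since leftover DNA also gives red dots.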